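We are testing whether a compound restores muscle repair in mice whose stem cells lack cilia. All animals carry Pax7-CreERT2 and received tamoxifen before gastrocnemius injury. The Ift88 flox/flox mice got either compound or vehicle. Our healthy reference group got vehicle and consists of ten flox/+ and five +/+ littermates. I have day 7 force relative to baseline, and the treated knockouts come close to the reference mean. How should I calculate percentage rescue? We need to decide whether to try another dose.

Mice that lose one Ift88 allele in their muscle stem cells can fall between wild type and knockout in both ciliation and recovery. Two thirds of your reference animals belong to that category, so matching their pooled mean may fall well short of full rescue.

First, rebuild the reference from the five +/+ mice. Then use the group means to calculate:

rescue (%) = 100 × (treated knockout − vehicle knockout)/(wild type − vehicle knockout)

Pooling multiplies that denominator by (1 − ph), where p is the proportion of heterozygotes in the reference and h is their deficit relative to the knockout's. If h were one half, a compound that repaired only two thirds of the defect would appear to repair all of it.

There is little evidence to fix h, so plot your heterozygotes separately and estimate it as (wild type − heterozygote)/(wild type − vehicle knockout). Keep them apart whatever a significance test says.

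Finally, put a confidence interval on the corrected rescue before deciding about dose. If it is too wide, run another cohort with more Cre-positive +/+ littermates.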